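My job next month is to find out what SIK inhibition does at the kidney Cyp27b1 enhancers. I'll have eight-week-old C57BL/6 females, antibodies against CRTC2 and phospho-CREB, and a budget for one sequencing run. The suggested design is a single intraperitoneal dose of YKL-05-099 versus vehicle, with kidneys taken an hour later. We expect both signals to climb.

They probably will, but those two groups can't tell me why. YKL-05-099 pushes up circulating parathyroid hormone (PTH) within roughly the hour I'd be waiting. PTH, through protein kinase A, both phosphorylates CREB and releases CRTC2, so it could feed either readout. It is the likely source of the phospho-CREB gain.

The most useful change is to lead with SK-124, at 40 mg/kg in 15% hydroxypropyl-β-cyclodextrin. It recruits CRTC2 without elevating PTH or phospho-CREB. I'll keep YKL-05-099 for comparison, add injected PTH, and give each its own vehicle. The PTH kidneys must come out at 30 minutes, since that phospho-CREB response is gone by an hour.

I also need blood, particularly as not every lab gets the same result. That means PTH at 0.5, 1 and 3 hours and at harvest, in drug and vehicle groups alike. Calcium won't do as a substitute, because it can stay normal.

I'll rewrite the design around SK-124 and call a change SIK-dependent only if it also shows up where PTH hasn't risen.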